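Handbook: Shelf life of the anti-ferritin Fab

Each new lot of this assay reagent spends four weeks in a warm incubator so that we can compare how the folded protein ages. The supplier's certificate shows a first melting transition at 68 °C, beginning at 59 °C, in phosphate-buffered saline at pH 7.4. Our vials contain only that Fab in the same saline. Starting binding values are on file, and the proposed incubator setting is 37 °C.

1. Compare the certificate's buffer with the vial contents. A borrowed melting temperature can mislead when the formulation adds detergent. For instance, 0.75% CHAPS seems to bring trimer-scaffolded SARS-CoV-2 receptor-binding domain down from roughly 49 to 37 °C, so that protein is aged near 25 °C. Our Fab has no detergent and sits in the certified buffer, so the certificate applies.

2. Set the incubator to 37 °C as proposed. This is 31 °C below the midpoint and 22 °C below the onset, comfortably beyond the usual margin of 10–12 °C below the midpoint. No new melting curve is needed.

3. Freeze reference aliquots at −70 °C, so that assay drift can be distinguished from ageing.

4. Test ferritin binding on days 0, 1, 3 and 7, then weekly. Binding can decline while a solution still looks clear, so appearance is insufficient.

5. Revisit the setting if the recipe changes. Reports on detergents are mixed, with some proteins gaining stability and others losing it, so check any such addition by melting the Fab with and without it.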